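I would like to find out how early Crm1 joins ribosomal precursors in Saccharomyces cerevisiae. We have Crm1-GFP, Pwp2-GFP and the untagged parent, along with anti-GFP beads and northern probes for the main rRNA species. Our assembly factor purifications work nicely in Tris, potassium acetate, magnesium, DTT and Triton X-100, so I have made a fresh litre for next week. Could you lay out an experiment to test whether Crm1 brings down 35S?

Bind and wash in a phosphate/NaCl buffer developed for exportin interactions. Your usual mixture can leave Crm1 pulldowns at background for every pre-rRNA, including 35S, however well it serves for assembly factors.

1. Make 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, with protease inhibitors. You need no GTP-locked Ran, and the EDTA will not prevent recovery.
2. Chill growing cultures of all three strains for five minutes with 0.1 mg/ml cycloheximide.
3. Break the cells in 20 mM HEPES (pH 7.5), 10 mM KCl, 2.5 mM MgCl2, 1 mM EGTA, 1 mM DTT and 0.1 mg/ml cycloheximide, then clear the extracts.
4. Combine 15 A260 units in 250 µl with 500 µl of phosphate buffer containing RNase inhibitor. Include NP-40 Alternative at 0.2% final.
5. Incubate with 25 µl of anti-GFP beads for two hours at 4°C.
6. Wash four times in phosphate buffer with 0.2% NP-40.
7. Blot one fifth of the beads for bait, and extract the rest for northerns.

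Expect Crm1 to enrich 35S, 27S, 20S and 25S over the parent. Pwp2 tests specificity and should bring down 35S and 23S, but not 20S, 27S or 25S.

Read the 20S and 27S signals first, because pre-40S and pre-60S particles are known Crm1 cargoes. If you recover bait without them, a blank at 35S tells you nothing.

Support for this recipe is limited and qualitative, so split one extract between the two complete buffers to check it in your hands. They differ in several components, and changing only the detergent may not suffice. Keep your magnesium buffer for assembly factor work, since coprecipitation in EDTA does not establish that particles are intact.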